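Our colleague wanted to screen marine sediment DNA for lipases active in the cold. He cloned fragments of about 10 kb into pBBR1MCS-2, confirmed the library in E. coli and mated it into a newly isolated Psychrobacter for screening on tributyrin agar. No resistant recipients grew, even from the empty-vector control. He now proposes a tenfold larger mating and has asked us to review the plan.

The empty vector failed too, and its replicon has never been validated in this isolate. Insert size cannot explain that control. Broad-host-range pBBR1 may not replicate in Psychrobacter, in which case scaling up will achieve nothing. This remains a suspicion to test, because findings conflict between laboratories and the unmodified vector serves for complementation in at least one strain.

He should obtain a mobilizable shuttle containing a native Psychrobacter replication gene, promoter and origin, unrelated to the isolate's resident plasmids. A replicon from a large plasmid is reasonable for these inserts, though its advantage is unproven.

Before rebuilding the library, he should transfer both backbones empty and calculate transconjugants per recipient. Success confined to the shuttle would point to replication. Two failures would call for checking the donors with a permissive host, followed by selection, restriction and alternative replicons. He should then recover intact plasmid from purified colonies and measure the proportion still resistant after unselected growth as long as the screen. The library belongs in whichever backbone survives those checks.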